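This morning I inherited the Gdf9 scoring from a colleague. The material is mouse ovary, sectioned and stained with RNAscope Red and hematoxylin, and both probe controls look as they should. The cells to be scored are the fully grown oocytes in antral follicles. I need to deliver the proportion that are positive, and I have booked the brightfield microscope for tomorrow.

Could the counterstain cost me positives? It can when the cells of interest are tiny and jammed together, as in marrow, where nuclei hide the red dots. That calls for viewing the same slide in TRITC/Cy3 fluorescence. However, each of my targets is one huge cell with abundant pale cytoplasm, set apart from its neighbors by the zona pellucida. No crowd of nuclei covers the area I am scoring. I will keep my booking, count dots in brightfield against the negative-probe cutoff, and report positive oocytes over total oocytes examined.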